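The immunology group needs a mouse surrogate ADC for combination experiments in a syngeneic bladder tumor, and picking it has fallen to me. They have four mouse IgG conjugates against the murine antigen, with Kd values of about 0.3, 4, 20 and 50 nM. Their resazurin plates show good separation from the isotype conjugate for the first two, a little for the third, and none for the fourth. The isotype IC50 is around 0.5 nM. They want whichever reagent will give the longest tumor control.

Could these plates have detected targeting by the fourth antibody? Putting the background IC50 into C/(C + Kd) gives 0.5/50.5, or about 1% occupancy without avidity. The cells die nonspecifically while its target is almost empty. Even a simple yes-or-no selectivity filter might therefore cost me the reagent that spreads furthest through a tumor and lasts longest in blood.

My entry requirements will be a clean conjugate, internalization, and specific cell binding in a titration reaching well past Kd. Everything that qualifies goes into mice beside the isotype, with equal molar doses and drug loading.

One high dose could produce a four-way tie. I will keep cutting it about threefold until the groups split, and book six to seven weeks to catch rebound. The group gets whichever tolerated conjugate holds tumors down at low doses.

The case for moderate affinity rests on a few antibodies that did not bind host antigen, whereas ours do. I will check distribution at 24–72 hours and circulating levels for at least three weeks, using detection that distinguishes our conjugates from endogenous mouse IgG.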